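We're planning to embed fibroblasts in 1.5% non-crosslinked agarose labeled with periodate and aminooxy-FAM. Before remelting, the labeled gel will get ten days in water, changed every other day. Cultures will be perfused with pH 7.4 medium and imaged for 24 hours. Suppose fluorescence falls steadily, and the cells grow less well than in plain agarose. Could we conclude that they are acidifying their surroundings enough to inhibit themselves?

Best answer. You would be reading brightness as chemistry, which works only while the amount of indicator stays constant. Whenever a material releases unreacted label slowly, some survives the cleanup and goes on leaving during the measurement, so the signal falls by itself.

Agarose is such a material, probably because its hydrogen-bonded network retains dye. After a wash like yours, something like half the FAM signal may still be mobile, though that figure is rough. Perfusion would carry it off, and since fluorescein also dims in acid, the loss would exaggerate acidification. Free dye can affect cells as well. Neither observation would therefore establish your explanation.

More water is a poor fix, because mobile dye can persist for weeks. Before adding cells, dissolve the rinsed agarose in DMSO, using 20 mL per 150 mg dry mass. Precipitate it with acetone, soak it overnight in 200 mL acetone, rinse with water and then acetone, and air-dry for two days. This brings mobile dye below detection.

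Confirm that in a recast gel, as a dark wash can't exclude slow release. Bleach several 10 µm spots and follow them for about 500 seconds, and one for 1–2 hours. Water-washed gel should recover, and your purified gel should not.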